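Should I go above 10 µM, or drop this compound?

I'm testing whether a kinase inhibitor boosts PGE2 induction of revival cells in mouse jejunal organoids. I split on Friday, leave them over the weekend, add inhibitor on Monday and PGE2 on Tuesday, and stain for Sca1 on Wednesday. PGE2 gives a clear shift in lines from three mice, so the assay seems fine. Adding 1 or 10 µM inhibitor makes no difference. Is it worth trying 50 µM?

Best answer:

Your weekend gap means that the inhibitor first reaches the cells on Day 3. Freshly plated organoids switch on YAP, the driver of the revival state, for about 72 hours, after which it subsides. A compound that keeps YAP active but cannot switch it on may enhance PGE2 when added on Day 1 and lose that effect entirely by Day 3.

Your clear shift doesn't rule this out. PGE2 works at both times, although more strongly early, so it can't tell you whether the culture still responds to an enhancer.

Keep your doses and change the calendar.

1. Plate fragments on Monday, with spare untreated wells to stain for nuclear YAP each day through Friday. These will show whether you are dosing before it drops.
2. On Tuesday, add inhibitor or vehicle. Give another set 500 µM melatonin as a reference enhancer.
3. On Wednesday, renew everything with or without 500 nM PGE2. Reduce that dose if PGE2 alone saturates the readout.
4. On Thursday, harvest and measure the Sca1+ percentage in the live gate.
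5. For each mouse line, work out (combination − PGE2 alone) − (inhibitor alone − vehicle). A reproducibly positive answer indicates more than additive enhancement.

Young cultures may have more background from passaging, but your age-matched controls account for it. If the inhibitor scores, confirm with Clu expression. Use a death stain to judge toxicity, because fewer buds can mean reversible quiescence. If melatonin scores and your inhibitor doesn't, you have a much more informative negative and can revisit the dose.

The timing effect is only documented for high-dose melatonin, and the sustaining mechanism is an inference. Your inhibitor may not need the window. You can check by running Day 1 and Day 3 additions with equal exposure lengths and measuring active YAP and its targets. Meanwhile, record your result as no enhancement with late addition, with the early window untested.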